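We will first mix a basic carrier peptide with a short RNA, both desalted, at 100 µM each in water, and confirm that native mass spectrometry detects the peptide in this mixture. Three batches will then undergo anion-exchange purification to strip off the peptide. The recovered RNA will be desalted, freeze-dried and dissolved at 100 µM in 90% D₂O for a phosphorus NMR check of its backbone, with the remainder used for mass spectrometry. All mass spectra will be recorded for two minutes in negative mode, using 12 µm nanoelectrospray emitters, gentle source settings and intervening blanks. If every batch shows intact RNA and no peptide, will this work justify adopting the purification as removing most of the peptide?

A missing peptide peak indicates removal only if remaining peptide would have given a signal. The initial mixture is meant to establish that, but it is sprayed from ordinary water, whereas the purified material is left over from an NMR solution in 90% D₂O. Purification and solvent therefore change together. Could the solvent alone remove the peak?

On paper, deuterium adds one dalton per exchanged hydrogen and broadens the signal a little. It takes experimental results, rather than deduction, to know that D₂O can also all but abolish peptide signals in negative mode while sparing RNA. The signal appears to be scattered across many sodium adducts, even after desalting, although the mechanism is unsettled and the evidence is limited to a handful of analytes. Tips as wide as 12 µm are particularly vulnerable. A clean RNA spectrum thus cannot vouch for the peptide's visibility.

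No, this outcome would not justify adoption, even though the purification may work. Take each batch's mass spectrometry portion before adding D₂O and run it in ordinary water, like the control. One spectrum of unpurified mixture in 90% D₂O will show whether this peptide is affected.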